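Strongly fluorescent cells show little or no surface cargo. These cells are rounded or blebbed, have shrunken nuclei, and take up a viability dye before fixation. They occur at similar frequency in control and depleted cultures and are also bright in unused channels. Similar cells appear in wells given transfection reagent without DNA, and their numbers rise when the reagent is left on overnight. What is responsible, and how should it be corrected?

The cause is transfection reagent toxicity. The bright cells are dead or dying, and their signal is largely autofluorescence, since it appears in unused channels and without DNA. Their similar frequency in control and depleted cultures argues against any effect of the depletion.

1. Shorten the exposure by replacing the medium 4 to 6 hours after adding complexes.
2. Titrate the reagent at half, three quarters and the full current dose, scaling DNA with it. Choose the lowest dose that gives enough live expressing cells.
3. Transfect healthy cultures at about 70 to 80% confluence, without antibiotics. If siRNA is delivered separately, allow at least a day between transfections.
4. Exclude the remaining dead cells using a fixable amine-reactive viability dye, applied in protein-free PBS before fixation. Use the same threshold in every condition and report the fraction excluded. Avoid excluding on reporter brightness alone, which would also remove healthy high expressers.

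Include untreated and reagent-only wells in the titration. Aim for death close to the untreated level, and use live reagent-only cells to set the reporter-positive threshold. If toxicity persists, change to a gentler reagent or a stable line.

Existing data can probably be rescued by excluding cells that are dye-positive, have shrunken nuclei or are bright in an unused channel, then recalculating surface delivery.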